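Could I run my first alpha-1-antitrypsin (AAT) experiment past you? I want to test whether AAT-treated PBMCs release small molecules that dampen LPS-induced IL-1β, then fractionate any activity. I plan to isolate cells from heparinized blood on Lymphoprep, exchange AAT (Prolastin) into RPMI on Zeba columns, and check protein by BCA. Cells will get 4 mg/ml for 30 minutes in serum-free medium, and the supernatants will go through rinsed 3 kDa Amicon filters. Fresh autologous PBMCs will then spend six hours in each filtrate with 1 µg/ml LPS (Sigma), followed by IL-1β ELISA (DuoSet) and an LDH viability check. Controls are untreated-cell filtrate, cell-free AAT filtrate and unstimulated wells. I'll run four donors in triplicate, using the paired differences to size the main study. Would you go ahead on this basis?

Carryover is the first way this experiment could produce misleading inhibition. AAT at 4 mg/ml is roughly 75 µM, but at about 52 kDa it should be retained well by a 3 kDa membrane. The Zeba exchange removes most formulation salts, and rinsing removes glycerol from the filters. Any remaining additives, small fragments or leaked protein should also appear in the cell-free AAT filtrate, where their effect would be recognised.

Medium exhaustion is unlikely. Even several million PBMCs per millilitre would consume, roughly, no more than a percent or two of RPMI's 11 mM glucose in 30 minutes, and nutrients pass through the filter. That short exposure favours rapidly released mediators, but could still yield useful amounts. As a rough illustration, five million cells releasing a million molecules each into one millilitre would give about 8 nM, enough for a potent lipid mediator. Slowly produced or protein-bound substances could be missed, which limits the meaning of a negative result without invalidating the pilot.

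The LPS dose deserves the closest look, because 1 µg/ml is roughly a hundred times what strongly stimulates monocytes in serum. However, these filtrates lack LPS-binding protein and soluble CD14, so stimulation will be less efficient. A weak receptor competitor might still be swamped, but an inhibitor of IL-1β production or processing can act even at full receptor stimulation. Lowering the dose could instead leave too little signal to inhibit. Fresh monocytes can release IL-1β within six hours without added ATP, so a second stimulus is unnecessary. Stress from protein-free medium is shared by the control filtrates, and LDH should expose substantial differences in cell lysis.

The remaining question is whether Prolastin can stand for AAT in general. Manufacture affects whether the protein's lone cysteine, Cys232, is free or capped, and desalting does not uncap it. The consequence cannot be worked out from principles. Experimental findings, still limited, indicate that suppressive filtrates come from thiol-rich AAT, while thiol-poor Prolastin yields little or no activity.

Unchanged, the pilot would probably show a good LPS response, low LDH and paired differences scattered around zero. That would be easy to misread as evidence that AAT releases nothing, that 30 minutes is too short, or that a tiny effect needs many more donors, when the starting material was responsible.

The four donors should instead be tested with thiol-rich Zemaira at 4 mg/ml, keeping Prolastin as a comparator. Confirm the difference with a fluorimetric thiol assay after the Zeba exchange, and base sizing and fractionation on the Zemaira filtrates.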